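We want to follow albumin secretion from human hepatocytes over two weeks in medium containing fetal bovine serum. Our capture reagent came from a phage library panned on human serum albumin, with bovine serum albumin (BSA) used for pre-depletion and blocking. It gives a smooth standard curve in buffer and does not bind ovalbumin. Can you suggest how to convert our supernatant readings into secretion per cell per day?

Normally one would trust the depletion and read values off the standard curve, but depletion does not guarantee that BSA binders are gone. BSA is your target's homologue and is abundant in your medium. Ovalbumin, being unrelated, cannot reveal this cross-reaction.

First titrate the reagent against purified bovine and human albumin, matching concentrations, orientation and fitting model. Compute Kd(bovine)/Kd(human). A value near one means that it binds both equally, and even weaker BSA binding could distort your rates. If discrimination is inadequate, change blocker, counter-select with purified BSA and measure again.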